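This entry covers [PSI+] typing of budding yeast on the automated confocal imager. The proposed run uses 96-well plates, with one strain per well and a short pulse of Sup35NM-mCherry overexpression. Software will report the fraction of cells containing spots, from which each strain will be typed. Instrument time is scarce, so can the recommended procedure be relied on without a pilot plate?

1. Replace the reporter with Sup35NM-GFP. The mCherry fusion is usually diffuse even in [PSI+] strains, despite retaining prion activity, so spot counting would mistype whole wells. This holds across backgrounds and variants and needs no pilot.
2. If red is essential, choose Sup35NM-TagRFP-T with a Leu-Asp linker. It gives GFP-like foci, but the evidence is images from one background, so this does need checking. Accept it if it matches GFP in your positive and stays diffuse in your negative.
3. Induce known [PSI+] and [psi-][pin-] wells with the same construct and conditions as the samples. Spotless samples count only if the positive has clear foci. Otherwise, check induction and the control's status.
4. Add a [psi-][PIN+] well. Both recommended fusions can induce new aggregates, including dots that resemble an existing prion.
5. Confirm calls in uninduced cells. With a suitable nonsense marker, look for loss of suppression after three passages on 4 mM guanidine hydrochloride.

Go ahead with GFP, keeping the controls in the run itself, and include any strains previously called negative by mCherry alone.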